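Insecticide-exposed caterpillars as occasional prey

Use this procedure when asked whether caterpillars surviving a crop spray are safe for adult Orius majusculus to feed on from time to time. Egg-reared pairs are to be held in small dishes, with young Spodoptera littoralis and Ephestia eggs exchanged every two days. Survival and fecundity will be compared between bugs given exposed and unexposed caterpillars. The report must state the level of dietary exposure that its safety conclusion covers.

1. Include caterpillar-only groups as the worst case. Bugs given eggs in between take roughly a third as many caterpillars per prey period, so apparent safety may reflect little feeding.

2. Count removal in caterpillar-only, alternating and predator-free dishes for two or three cycles, at equal prey surplus. Do this separately for exposed prey, because the one-third figure may not carry over to sprayed caterpillars.

3. Confirm that caterpillar-only losses clearly exceed predator-free losses, then subtract the latter. The insecticide itself may cause losses.

4. Calculate removal per living bug per prey period, so predator deaths don't resemble lost appetite. Divide the alternating value by the caterpillar-only value.

5. Multiply by 0.5 to allow for time on prey. A ratio of 0.3 suggests 15% of worst-case exposure, an approximation not yet verified against ingested dose.

6. Run eggs alternating with no prey, half starting on each phase, to show what eggs alone support.

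7. Limit any safety finding from alternation to the removal measured. Base broader conclusions on the caterpillar-only groups.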